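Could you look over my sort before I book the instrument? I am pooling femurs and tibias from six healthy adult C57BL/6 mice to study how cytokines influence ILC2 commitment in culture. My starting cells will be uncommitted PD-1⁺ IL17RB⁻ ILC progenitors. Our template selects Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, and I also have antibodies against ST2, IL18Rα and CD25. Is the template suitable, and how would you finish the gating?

In mouse marrow, α4β7 is high on uncommitted ILC progenitors (ILCPs) and declines as IL17RB comes on. Requiring it therefore causes trouble when someone wants late ILC2-committed precursors, which are PD-1⁻ IL17RB⁺ and still ST2⁻. You are collecting PD-1⁺ IL17RB⁻ cells, which precede that decline. Your template is suitable, so keep its α4β7⁺ gate.

I would run the sort as follows.

1. Prepare a cold, filtered marrow suspension and stain it with your panel and a viability dye. Bring single-stain and fluorescence-minus-one controls.
2. Select live singlets that are negative for your lineage cocktail. It should cover CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
3. Take CD127⁺ CD135⁻ cells and then α4β7⁺ cells, just as you normally do.
4. Keep the ST2⁻ IL18Rα⁺ fraction. ILCPs carry IL18Rα, and ST2 removes ILC2s more dependably than CD25 does.
5. Draw the collection gate around PD-1⁺ IL17RB⁻ events. Leave out the double-positive cells, since these are early committed precursors. The ST2⁺ ILC2s in your sample will show you what positive IL17RB staining looks like.
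6. Sort into cold medium and, if the yield permits, rerun a small portion to check purity.
7. Plate the cells under your planned conditions. OP9-DL1 stroma with IL-7 at 20 ng/ml and SCF at 50 ng/ml makes a reasonable baseline.

Spend most of your setup time on the IL17RB boundary. Committed cells carried into the starting population could expand in response to a cytokine and make it look as though that cytokine had induced commitment. Distributing the same sorted pool across all conditions will also keep the starting mixture comparable. You can go ahead and book the instrument.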